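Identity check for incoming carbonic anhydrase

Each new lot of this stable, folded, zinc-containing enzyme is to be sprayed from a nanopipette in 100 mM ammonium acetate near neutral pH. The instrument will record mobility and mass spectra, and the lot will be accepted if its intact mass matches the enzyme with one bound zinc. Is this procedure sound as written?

1. Confirm the protein type and purpose. Higher ionic strength can deplete compact ions of disordered proteins with oppositely charged ends, as it does for nanopipette-sprayed acetylated α-synuclein. This enzyme is stably folded and only its mass is required, so that concern does not apply.

2. Exchange it into 100 mM ammonium acetate, which removes nonvolatile salts and suits native mass measurement.

3. Spray gently to retain the zinc, then calculate the mass from the charge series.

4. Accept lots that match. The procedure is sound, so keep the buffer as written.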